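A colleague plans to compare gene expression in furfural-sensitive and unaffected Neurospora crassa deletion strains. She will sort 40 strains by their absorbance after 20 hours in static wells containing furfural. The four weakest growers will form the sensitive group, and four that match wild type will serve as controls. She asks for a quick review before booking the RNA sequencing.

The controls would qualify on liquid growth alone, yet such strains can be clearly furfural-sensitive on agar, which would blur her comparison. Does agar simply stress them harder? That is my tentative guess, although the formats may instead capture different growth stages.

She should run both formats at 0, 15, 30 and 60 mM, scoring germination, lag and growth separately. Colonies need several days, with treated-to-untreated extension ratios compared against wild type's. She should book sequencing afterwards, accepting as controls only strains that are normal on every measure.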